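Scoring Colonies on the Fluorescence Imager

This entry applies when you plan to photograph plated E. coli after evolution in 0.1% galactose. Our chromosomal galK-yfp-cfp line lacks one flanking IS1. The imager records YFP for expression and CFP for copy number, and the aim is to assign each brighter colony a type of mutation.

Calling YFP-only colonies promoter mutants is customary, but this line also amplifies galK without raising CFP.

1. Grow the candidate and an ancestral-looking sibling overnight in evolution medium to preserve unstable copies.
2. Run triplicate genomic qPCR on galK and a distant reference, because this detects copies CFP misses.
3. Calculate E_galK^ΔCt_galK / E_ref^ΔCt_ref (ΔCt is ancestor minus colony), using dilution-series amplification factors, E, to correct for primer differences.
4. Score raised dosage as amplification and retest similar colonies, since images cannot separate them.
5. Sequence the promoter, and log a single-copy promoter mutant only with a mutation and ancestral dosage.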